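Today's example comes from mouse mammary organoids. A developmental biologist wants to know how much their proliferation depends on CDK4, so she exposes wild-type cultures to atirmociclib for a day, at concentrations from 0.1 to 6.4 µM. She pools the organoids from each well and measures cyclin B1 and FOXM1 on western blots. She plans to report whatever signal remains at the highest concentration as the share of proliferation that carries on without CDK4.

Each band arises by pooling cells from all phases of the cycle. A G1 cell contributes little of either protein, while a G2/M cell contributes plenty, even if it never divides again.

Now raise the dose. Initially CDK4 inhibition collects cells in G1, and the bands fade. But atirmociclib's margin over CDK2 and CDK1 is only a few hundredfold, which may run out at several micromolar. Cells can then collect in G2/M, and the bands partly return. Our biologist would be counting arrested cells as proliferating.

She should first gather Ki values across the CDKs and compare her doses with Ki × (1 + [ATP]/Km), a rough estimate of each IC50. Then she should find each protein's minimum in replicate twofold dilutions, measuring DNA content, phospho-RB and growth alongside. Her conclusion belongs at lower doses that give G1 arrest, agree with a more selective inhibitor and spare RB-deficient organoids.

Those checks matter because the kinase behind such rebounds is unidentified, and mouse organoids may turn at another dose or not at all.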